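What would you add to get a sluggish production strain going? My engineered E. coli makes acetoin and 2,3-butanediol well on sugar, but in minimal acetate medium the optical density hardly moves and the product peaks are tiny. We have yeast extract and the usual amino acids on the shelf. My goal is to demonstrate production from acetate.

Reach for aspartate and a vitamin mix. A normal helping of yeast extract, 5–10 g/L, would probably rescue growth, yet you could get nearly identical peaks with no acetate present. Background correction would then leave you almost nothing to demonstrate. Amino acid mixtures also add considerable background.

Give 0.88 g/L aspartate at inoculation only, in well-buffered minimal medium with trace metals and 5 g/L acetate. Each liter should also receive 7.5 mg nicotinic acid, 6.8 mg pantothenate, 4.5 mg thiamine, 1.75 mg pyridoxine, 0.53 mg riboflavin, 0.075 mg biotin and 0.05 mg folate. Grow washed cells from OD600 0.5 at 30°C. A host missing ldhA and adhE is preferable, even in shaken flasks.

The recipe has been tried in few strains, so bracket the aspartate dose from zero to double, always with an acetate-free partner. Your yield is the gap in combined acetoin and butanediol between partners, divided by acetate used. Good evidence of conversion is a gap that stays constant when aspartate doubles and keeps widening after aspartate is exhausted.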